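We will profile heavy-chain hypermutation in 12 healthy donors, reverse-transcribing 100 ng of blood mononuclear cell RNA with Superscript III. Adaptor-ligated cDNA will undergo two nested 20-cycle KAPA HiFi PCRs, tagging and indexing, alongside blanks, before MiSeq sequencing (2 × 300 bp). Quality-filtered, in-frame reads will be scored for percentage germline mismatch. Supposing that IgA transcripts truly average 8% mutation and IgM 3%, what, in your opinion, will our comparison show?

Let's follow one transcript. Its mutations were written into the B cell's DNA before the blood was drawn, and ordinary handling will not add or erase them. Once extracted, it gets copied by Superscript III, at roughly one error per ten thousand bases, and then through 40 cycles by a proofreading polymerase. Together these add perhaps a few hundredths of a percent. Filtered sequencing might add a few tenths, to both isotypes. We would need errors of several percent, falling mainly on IgM, to close our gap.

Next, our molecule competes for amplification. With 100 ng of mononuclear cell RNA and no molecular barcodes, some templates will be overrepresented, and RNA-rich plasmablasts will contribute heavily. That limits claims about cells or rare clones, but we are asking about transcript averages, and we should still sample thousands of templates per donor. It may also form a chimera in late cycles, but exchanging segments mostly reshuffles mutations and is unlikely to move the means by several points.

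So we should see IgA clearly more mutated than IgM, at about 8% versus 3%, with both perhaps a few tenths high. The gap of about five percentage points should be evident across our 12 donors.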